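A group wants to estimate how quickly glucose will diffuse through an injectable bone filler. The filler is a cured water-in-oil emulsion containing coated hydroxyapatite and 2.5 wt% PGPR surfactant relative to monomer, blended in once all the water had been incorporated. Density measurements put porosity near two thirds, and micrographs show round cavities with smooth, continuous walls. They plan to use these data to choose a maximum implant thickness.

Each cavity is the cast of a water droplet, and each window marks where the film between two droplets opened. Porosity therefore records water content, whereas glucose transport depends on windows. Continuous walls suggest sealed pores, so a porosity-based estimate would overstate the usable thickness.

The remedy follows from three constraints.

1. Particles must anchor first, because premixed surfactant can destabilize the emulsion, probably by changing their wettability.
2. Surfactant must reach the interface, yet a small dose probably penetrates finished particle shells poorly.
3. Fresh interface appears whenever more water is dispersed.

Together, these place the surfactant after most of the water but ahead of the remainder. Disperse the particles in monomer, then shake in two of three water portions. Add the PGPR, diluted in an equal mass of the recipe's monomer, shake in the third and cure. Shaking matters because centrifugal mixing may not emulsify the suspension.

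This mechanism is unproven and laboratories report mixed outcomes, so compare all three timings at equal dose. Confirm windows and measure diffusion before setting a thickness.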